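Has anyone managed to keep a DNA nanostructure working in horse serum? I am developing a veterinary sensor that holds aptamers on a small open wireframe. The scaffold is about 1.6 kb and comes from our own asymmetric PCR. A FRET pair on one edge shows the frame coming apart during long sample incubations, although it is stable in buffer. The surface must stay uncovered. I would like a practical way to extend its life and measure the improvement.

Give the scaffold a modest dose of phosphorothioate linkages by making it with 20% α-thio-dNTPs. Getting that proportion right matters more than anything else here.

You might be tempted to raise it until the PCR struggles, but your frame will fail first. Around 35%, unfolded scaffold starts showing up. At 50%, you can still recover half your usual DNA or more, yet it folds badly and is easily degraded. Going as low as 10% buys little. Aim for 15–20%, which can roughly double what remains at ten hours.

1. For every base, put 160 µM standard dNTP and 40 µM α-thio-dNTP in the reaction.
2. Use a high-fidelity Taq blend with 2 mM MgSO₄ and your primers at 1 µM and 20 nM. Gel purification should leave roughly 0.3–0.8 pmol per 50 µL, so set up several tubes.
3. Run your normal annealing ramp with scaffold at 20 nM and each staple at 200 nM, in TAE plus 12 mM MgCl₂.
4. Put modified and unmodified frames on a gel and under the AFM. If the modified sample has more unfolded strands, back off the thio content. Piling on staples is not a dependable fix.
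5. Incubate matched donor-only and donor–acceptor frames in serum. Their donor intensities, I_D and I_DA, give E = 1 − I_DA/I_D at each time.
6. Add DNase at the end. Your intact fraction is (E − E_digested)/(E_initial − E_digested).

This guidance rests on one particle shape in diluted mouse serum, so horse serum may give different lifetimes. Screen 0, 10, 15, 20 and 35% with one bottle of serum, and pick your winner on shape and survival, whatever the PCR yields. Also test binding separately. FRET sees only the labelled edge, and modifying the scaffold does not modify aptamers carried on staples.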